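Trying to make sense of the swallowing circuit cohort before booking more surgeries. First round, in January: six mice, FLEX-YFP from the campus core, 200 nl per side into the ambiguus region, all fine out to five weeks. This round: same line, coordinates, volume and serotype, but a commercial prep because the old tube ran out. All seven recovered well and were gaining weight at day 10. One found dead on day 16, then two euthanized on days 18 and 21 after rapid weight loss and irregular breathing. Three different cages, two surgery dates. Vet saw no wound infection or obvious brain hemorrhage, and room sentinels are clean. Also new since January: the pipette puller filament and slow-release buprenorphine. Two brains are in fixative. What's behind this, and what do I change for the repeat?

My best bet is toxicity from the new prep, most likely because its titer is higher and the same 200 nl delivered a much larger dose. AAV in the ventrolateral medulla can cause sudden decline at two to three weeks despite a good recovery, though the mechanism is uncertain. Bilateral damage to the ambiguus and neighboring respiratory neurons would explain both the weight loss and the breathing, possibly with aspiration. Next would be a different promoter or construct, or contaminants such as endotoxin. Pipette damage or buprenorphine should have shown up in the first few days.

Check the four survivors with the vet today. Weigh them daily, check breathing twice daily, offer softened food, and agree on early endpoints so you can perfuse promptly and keep the lungs. Then compare the two datasheets for titer, promoter and WPRE. The core should still have its lot record, though titers from different suppliers are only roughly comparable.

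Section the two fixed brains alongside January tissue, if you have it, and stain for YFP, ChAT, NeuN and Iba1. Loss of Cre-expressing neurons with very bright, misshapen survivors favors overexpression. Inflammation and loss across cell types suggest total vector load or contamination, while a cavity or old blood along the track points to the pipette. Sparse YFP doesn't clear the virus, because the expressing cells may have died. Have the lungs checked for aspiration pneumonia.

Hold the full cohort and dilute the new prep in sterile PBS to about 1 to 2 × 10^12 vg/ml, usually tenfold. Use 50 nl at each of three sites about 300 µm apart along the nucleus. There is no established safe threshold, so pilot that dose (or January's, if lower) and a third and a tenth of it, with about three mice each. Inject unilaterally, check pipette tip diameters, and follow the mice for five to six weeks. Take the lowest dose that labels well after YFP immunostaining, with ChAT counts matching the uninjected side, and confirm it in a few bilateral animals if you need both sides. If damage persists at low doses, go back to the core's prep, and reserve enough of one lot for the study.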